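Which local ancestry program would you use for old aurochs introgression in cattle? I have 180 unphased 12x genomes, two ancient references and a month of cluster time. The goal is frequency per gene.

I'd use admixfrog, checked against a second caller, because frequency per gene may be finer than old tracts can support. Callers miss short tracts, especially where recombination is high, and averaging 180 animals can't recover one missed in every carrier. Admixfrog was built to find old introgressed tracts from a handful of ancient references, takes unphased data, and allows for uncertainty in the source allele frequencies, which matters with only two aurochs. A month should be ample.

1. Map everything to one assembly, such as ARS-UCD1.2. Keep biallelic autosomal SNPs with mapping quality of at least 30, and use only transversions unless the ancient libraries were UDG treated.
2. Define the sources as aurochs and the least admixed cattle available, ideally 20 or more. Near Eastern Neolithic cattle or African taurine are candidates, though each has its own admixture history. Add zebu if your breeds carry indicine ancestry.
3. Supply a cattle genetic map and start with bins of about 0.005 cM. After 1,000 generations, tracts average roughly 100 kb.
4. Spend the first week on one chromosome and on msprime simulations matching your references' number and coverage. Aurochs and taurine cattle are close relatives, so shared ancestral variation will be your main source of false calls.
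5. Run all animals, then average the posterior aurochs dosage across each gene and across animals, dividing by two for frequency. Counting only confident tracts would miss more short ones, so use that version as a sensitivity check.
6. Bootstrap animals for intervals (these omit caller error), report breeds separately, and flag genes with few informative sites.

Ancestry_HMM is a good second caller if you can add enough published aurochs to estimate allele frequencies, and it also estimates admixture time. IBDmix is worth trying if you have no credible unadmixed cattle and one ancient genome has good coverage, although it needs careful calibration at this low divergence. I'd skip RFMix and FLARE, which need phased data and larger panels.

Before trusting the top genes, rerun with each aurochs separately and see which peaks survive. Neighbouring genes often share tracts, so treat a run of them as one signal. Correlate the two callers' maps scale by scale, using Haar wavelets. Good agreement may take several megabases, though that needs testing in cattle. If the callers disagree or simulations show poor resolution at gene scale, report wider windows and list the genes within them.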